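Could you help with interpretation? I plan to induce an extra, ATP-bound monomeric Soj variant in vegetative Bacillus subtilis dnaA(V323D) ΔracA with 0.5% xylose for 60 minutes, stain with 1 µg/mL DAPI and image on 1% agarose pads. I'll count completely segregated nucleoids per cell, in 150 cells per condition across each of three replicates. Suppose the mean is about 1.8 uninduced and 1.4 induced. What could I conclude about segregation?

Monomeric Soj can inhibit replication initiation, but dnaA(V323D) makes initiation largely resistant to that effect. Nucleoid counts also rise with cell length, so could size explain the drop? Induced cells would need to become roughly a fifth shorter within an hour. Neither xylose nor this variant gives much reason to expect that, and it would be evident in your images. Disturbing chromosomes generally delays division and lengthens cells, which would tend to mask a fall in counts.

If the difference holds across your three replicates, you can conclude that inducing the variant impairs or delays nucleoid separation, giving about 22% fewer fully segregated nucleoids per cell, by a route that does not require RacA.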